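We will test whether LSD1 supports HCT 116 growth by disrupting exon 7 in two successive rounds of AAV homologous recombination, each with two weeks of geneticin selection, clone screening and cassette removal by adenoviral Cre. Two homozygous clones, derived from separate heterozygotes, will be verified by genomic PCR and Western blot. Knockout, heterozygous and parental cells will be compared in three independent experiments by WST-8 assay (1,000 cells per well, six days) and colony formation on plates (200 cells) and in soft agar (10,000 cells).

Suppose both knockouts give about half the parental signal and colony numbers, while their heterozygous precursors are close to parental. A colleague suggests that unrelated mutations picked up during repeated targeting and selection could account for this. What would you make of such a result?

Sequential AAV targeting relies on a cell line that is near diploid, recombines efficiently, grows from single cells and keeps reasonably consistent growth through subcloning. HCT 116 is one of the lines on which the method was established, and it meets these requirements. It is also deficient in mismatch repair, so the colleague is right that each clone will carry unrelated mutations. The question is whether these could produce the observed pattern.

The heterozygous precursors have already experienced AAV, geneticin, cloning and Cre, yet grow almost normally. Neither the procedure nor the mutations acquired in the first round therefore impose much cost. A damaging change would have to arise afterwards, separately in both lineages, and reduce growth by a similar amount each time. Most passenger mutations are close to neutral, and expansion tends to favour fitter cells. Such a coincidence is possible, but much less likely than an effect of the one change known to be shared, the loss of the remaining LSD1 allele.

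A second concern is that WST-8 measures reducing activity, which LSD1 loss could alter without changing cell number. That would have to halve the signal per cell to explain the result, and it would not explain the matching fall in colony counts on plates and in agar.

The result would thus be good evidence that LSD1 supports HCT 116 proliferation and colony formation, although the cells can survive without it and one allele is largely sufficient. Half the signal after six days represents about one lost doubling out of roughly six or seven, a modest slowing. The similar reductions on plates and in agar suggest a general growth defect, with no particular effect on anchorage independence. Re-expressing LSD1 would provide further confirmation, but unrelated mutations are an unlikely explanation and the conclusion stands.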